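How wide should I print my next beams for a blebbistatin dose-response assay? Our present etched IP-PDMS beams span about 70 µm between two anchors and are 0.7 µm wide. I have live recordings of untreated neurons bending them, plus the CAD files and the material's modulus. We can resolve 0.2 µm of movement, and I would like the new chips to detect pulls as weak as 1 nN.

The usual route is to calculate stiffness from geometry and modulus, but that omits prestress. In liquid, these beams can be three to eight times stiffer than calculated, so your weakest pulls could disappear. An AFM check in air misleads the other way, as immersion softens them by a factor of around six.

Your target is a wet stiffness comfortably below 1 nN divided by 0.2 µm, or 0.005 N/m. Your current beams may already qualify.

To find out, fix a chip upright in liquid and push sideways at midspan with a calibrated tipless cantilever. Match its stiffness, k_c, to the expected beam value within threefold. Calculate k = k_c/[(S − 1)cos²θ] from the tilt θ and the rigid-to-beam slope ratio S. Apply no model-based multiplier, and check linearity over your recorded movements. Expect the value to hold at 37°C for about two days, but confirm it in your dosing medium.

If you do change the width, calibrate again, because these ratios are known for only one geometry and process.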